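Seeing pale halos around a mutant Arabidopsis plant's veins, you might decide that the bleaching RNA made there moves normally between cells. Yet plants with impaired movement can keep their halos, probably because sap and a less affected set of channels also carry the RNA. In general, an outcome can survive damage to one path by taking a detour.

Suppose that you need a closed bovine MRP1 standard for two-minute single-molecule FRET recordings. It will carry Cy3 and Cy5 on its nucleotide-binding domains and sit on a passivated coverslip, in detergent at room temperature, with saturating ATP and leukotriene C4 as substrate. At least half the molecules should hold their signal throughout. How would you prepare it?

You must prevent an outcome, and obstructing its best-known path will fail if a detour remains. Match the parts:

| Part | Leaf | MRP1 |
|---|---|---|
| Outcome | Halo | Reopening |
| Obstruction | Channel defect | Catalytic glutamate-to-glutamine mutation |
| Detour | Probably sap and other channels | Closure reversing without hydrolysis |

In MRP1, the detour happens to be as quick as the normal exit. Both mutant and wild type remain closed for about 30 seconds, so only about 2% would last two minutes.

The mutant's closed structure thus shows a common state, with no promise of a lasting one. Choose your standard by measurement:

- Prepare the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, each with 5 mM Mg-ATP and 10 µM substrate.
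- Let the high-FRET fraction plateau, then record occupancy. Vanadate does not close every transporter.
- Measure closed dwells under light dim enough for dyes to outlast the recording, and correct for bleaching.
- Accept a trap only if its mean closed dwell exceeds about 175 seconds.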